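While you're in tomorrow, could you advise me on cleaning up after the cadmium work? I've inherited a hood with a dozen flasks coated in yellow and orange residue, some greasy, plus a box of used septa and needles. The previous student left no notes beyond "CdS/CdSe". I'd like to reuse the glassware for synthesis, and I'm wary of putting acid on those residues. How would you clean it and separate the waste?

I can't be there in person, but I'd start with solvent, then detergent. You're right about acid, which can release hydrogen sulfide and highly toxic hydrogen selenide from these residues.

Work in the hood with goggles, a lab coat and double nitrile gloves, changing them after splashes. Tell your safety office first, and leave them any sealed flasks or unidentified liquids, which could contain reactive precursors.

- Wipe grease from the joints, soak with 10 to 20 mL of toluene, and repeat before rinsing with acetone. Collect this as cadmium/selenium organic waste.
- Soak overnight in warm laboratory detergent and brush while wet to avoid dust. Collect the washings and rinses separately as aqueous cadmium/selenium waste, never mixing them with acid waste.
- Tip needles into a chemically contaminated sharps container using tongs, without recapping. Septa, wipes and gloves go into labelled solid cadmium waste.
- Wet-wipe the hood last.

Once the glass is visibly clean and free of solvent, an overnight soak in 5% nitric acid in the hood removes trace metal. Collect that separately, away from organics, then rinse with deionised water and oven dry.

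A 365 nm torch can reveal leftover nanocrystals, although not all glow. If colour survives two rounds, discard the flask as cadmium waste. Keep the others for cadmium work only.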